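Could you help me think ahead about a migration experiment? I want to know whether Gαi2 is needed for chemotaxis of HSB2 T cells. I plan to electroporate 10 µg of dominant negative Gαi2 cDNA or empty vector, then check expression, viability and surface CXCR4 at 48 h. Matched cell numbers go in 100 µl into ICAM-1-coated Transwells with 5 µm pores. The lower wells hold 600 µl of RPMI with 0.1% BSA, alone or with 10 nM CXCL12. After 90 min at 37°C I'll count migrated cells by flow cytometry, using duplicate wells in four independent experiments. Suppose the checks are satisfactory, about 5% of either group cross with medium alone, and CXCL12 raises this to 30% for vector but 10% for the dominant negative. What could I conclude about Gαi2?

A Transwell counts cells that cross, so CXCL12 could raise the count by speeding random movement as well as by giving direction. For that to explain your result, random movement would have to supply most of a sixfold increase. CXCL12 is a well-established T cell chemoattractant, and a gradient should persist across the filter for 90 minutes, so this is unlikely. Wells with CXCL12 on both sides would measure its share if you want to distinguish steering from stimulated speed.

The construct could also make cells generally unfit to migrate, but satisfactory viability and CXCR4, with unchanged basal crossing, argue against a defect large enough to matter. Its specificity is a more realistic limit, since a dominant negative can tie up receptors or Gβγ shared with Gαi3.

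You could conclude that Gαi2-type signalling is needed for efficient migration of HSB2 cells towards CXCL12. The response above background falls from 25 to 5 percentage points, an 80% inhibition. The remainder could reflect untransfected cells or incomplete blockade, so it does not demonstrate an independent pathway. Knockdown with rescue would be needed only to assign the requirement to Gαi2 alone among the Gi proteins.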